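More than 95% of the sequence reads from milk typically come from the host. Breaking host cells and digesting their DNA helps, but seems hopeless after ethanol preservation, which should expose bacterial DNA too. Nevertheless, enough can survive to reveal rare bacteria, for reasons still unknown.

Protein chemists often expect boiling and trypsin digestion to destroy the bond between ubiquitin and cysteine. Given abundant conjugate and no reducing agent, the site can still be identified, because a little surviving peptide suffices. In each field, a plausible route to some loss gets mistaken for proof of complete loss.

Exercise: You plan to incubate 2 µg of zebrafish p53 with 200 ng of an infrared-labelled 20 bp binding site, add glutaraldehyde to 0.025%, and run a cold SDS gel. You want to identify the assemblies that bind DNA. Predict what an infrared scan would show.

Solution: The plan sends a plentiful signal through a step expected to remove it, so a detectable remainder is worth considering. SDS takes the place of the digestions, and bound probe that of the bacterial DNA or modified peptide. Predicting only free probe, because glutaraldehyde hardly reacts with duplex DNA, may underrate the gel.

Mildly fixed human and mouse p53 carry short duplexes through cold SDS-PAGE, so one gel sizes each assembly and shows whether it holds DNA. How they do so is unknown, which makes dye at the zebrafish tetramer and its multiples a tentative prediction. To settle it, fix for 20 minutes, omit heating, and run at 4°C beside unfixed and probe-only lanes. Scan, then stain for protein. Retained probe should coincide with the ladder and be absent from those positions in both controls.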